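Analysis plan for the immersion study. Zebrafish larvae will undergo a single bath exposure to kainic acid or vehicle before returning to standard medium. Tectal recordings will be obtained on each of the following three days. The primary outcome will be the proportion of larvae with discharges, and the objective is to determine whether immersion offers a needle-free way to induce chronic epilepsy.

We will measure head kainic acid before classifying any seizure as spontaneous. The drug persists for days after pericardial injection, while clearance after immersion is not established. Residual drug could therefore explain discharges even after a latent period.

Exposed siblings and vehicle controls will be sampled from exposure through the final recording day for liquid chromatography with tandem mass spectrometry. Each day's signal will be compared with the peak and blank. Seizures with levels near blank will count as support for epilepsy. All others will be reported as recurrent seizures after exposure.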